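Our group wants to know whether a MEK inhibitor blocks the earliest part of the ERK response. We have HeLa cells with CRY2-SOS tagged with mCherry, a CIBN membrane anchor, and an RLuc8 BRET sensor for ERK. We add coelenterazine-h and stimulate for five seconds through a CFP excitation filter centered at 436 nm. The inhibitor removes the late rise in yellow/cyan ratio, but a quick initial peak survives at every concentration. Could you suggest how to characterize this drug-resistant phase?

First find out whether that peak involves ERK at all. Seconds of light near 440 nm can depress emission from RLuc8 and coelenterazine-h, with recovery inside about two minutes. The substrate absorbs there, although the mechanism is unproven. If cyan loses a fraction c and yellow a fraction y, your ratio changes by the factor (1 − y)/(1 − c). A larger cyan loss therefore makes a peak that no MEK inhibitor would remove.

I would repeat the experiment this way.

1. Replace the CFP filter with a narrow 490 nm filter that rejects light around 440 nm, and shorten the stimulus to one 100 ms pulse. This is the essential change. CRY2 absorbs enough there to start signaling.
2. Do all focusing with mCherry, so you don't activate the cells while searching.
3. Measure irradiance at the sample and begin near 55 µW/cm². Multiplying by duration gives a dose of 5.5 µJ/cm². Adjust to the minimum that reliably shifts mCherry from the cytoplasm to the membrane.
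4. Prepare dishes with the sensor and substrate but no CRY2, and pulse them identically. Their ratio should not move. Try your original exposure on some as well, to learn how much of the old peak it explains. Dishes left in darkness cannot tell you that.
5. View cyan and yellow individually. A sudden, short-lived fall in cyan is a warning, but true energy transfer also draws down cyan, so judge it against step 4.
6. Rerun vehicle and inhibitor with the validated pulse. Pursue the early phase only if it persists while the dishes without CRY2 stay flat.

If you cannot avoid 436 nm, use as little as possible, time the control's recovery, and omit those frames, accepting that you may lose the earliest response. A brief, weak pulse there might be harmless, and 490 nm is not an established optimum, so test whichever you use.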